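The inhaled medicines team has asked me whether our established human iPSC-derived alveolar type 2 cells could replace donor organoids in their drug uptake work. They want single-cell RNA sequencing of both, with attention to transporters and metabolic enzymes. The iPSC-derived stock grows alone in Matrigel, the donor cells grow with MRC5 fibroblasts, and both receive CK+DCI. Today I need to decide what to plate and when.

I must keep the iPSC-derived cells off MRC5. Sharing feeders looks fair, but within a week it lowers their SFTPC and makes some KRT17-positive and transitional, so I could reject a useful model. They also grow faster. I will start donor cocultures about 21 days before capture and the feeder-free cells about seven days before, aiming for equal confluence. Any transporter difference could still reflect feeders or culture age, which I will tell the team. Evidence across lines is thin, so I will check both markers in a week's trial coculture.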